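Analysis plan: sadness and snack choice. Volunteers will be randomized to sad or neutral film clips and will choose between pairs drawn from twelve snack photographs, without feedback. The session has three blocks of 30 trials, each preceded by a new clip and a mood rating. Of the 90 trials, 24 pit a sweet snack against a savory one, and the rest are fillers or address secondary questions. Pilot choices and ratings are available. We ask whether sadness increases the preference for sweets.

All 24 sweet–savory trials will go in block 1, with six fillers. Later clips can restore sadness ratings while the influence of sadness on choice shrinks sharply, so eight trials per block could forfeit a third to a half of the effect.

If each block retains a fraction λ of the previous block's effect, an even split preserves R = (1 + λ + λ²)/3. Required enrollment scales roughly as 1/R², so planning values of 0.7 and 0.45 imply about two and three times as many volunteers.

The preregistered primary test will be the group difference in sweet choices in block 1. Any critical trials added to the design that do not fit will open block 2, with items counterbalanced across blocks. In that case we will fit a mixed-effects logistic regression with group, block and their interaction, coding block 1 as zero.

Because evidence on the rate of decline is limited, we will plot pilot group differences by block and trial position. Ratings will serve only to confirm mood, and late secondary trials will be reported as possibly understating its effects.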